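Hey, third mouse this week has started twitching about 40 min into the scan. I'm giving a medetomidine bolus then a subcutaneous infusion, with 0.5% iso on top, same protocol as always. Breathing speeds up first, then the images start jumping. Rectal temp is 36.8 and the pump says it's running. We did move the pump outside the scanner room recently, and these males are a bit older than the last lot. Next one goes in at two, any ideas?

My bet is that the infusion isn't reaching the mouse since the pump moved. Faster breathing and then movement at 40 minutes fits the bolus wearing off, and a longer line can hide air, saline, a leak or a kink while the pump says it's running.

Before two, prime the whole line with drug solution, using the pump to take up plunger slack. Run it at the real rate into a covered, preweighed tube for 15 minutes, expecting about 1 mg per microlitre. If it falls short, check the connectors, waveguide and syringe diameter setting. Use stiff, narrow tubing, keep the pump at mouse height, and check that the needle is secure and the fur stays dry.

If delivery is fine, the older males may be underdosed, so calculate both bolus and infusion from today's weight. Check the dilution, vaporiser fill and nose cone too.

If breathing climbs again, pause, raise the iso to about 1.5% and check the mouse, marking that stretch for exclusion. Don't flush the line while it's connected, as that could overdose him. If you can't confirm flow by two, postpone. If it recurs despite good flow, run the functional scans earlier and agree a dose adjustment with your vet.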